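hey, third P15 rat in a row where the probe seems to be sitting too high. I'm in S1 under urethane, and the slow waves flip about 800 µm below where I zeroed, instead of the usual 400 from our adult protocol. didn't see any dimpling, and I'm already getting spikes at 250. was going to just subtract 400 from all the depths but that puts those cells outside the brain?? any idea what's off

Don't subtract the 400. Your probe is probably where you think it is, since a flip around 750 to 900 µm is normal at P15 under urethane, at least in hindlimb S1. The layers are already about adult thickness, but deep currents dominate the wave, and the middle-layer currents that move the flip upward mature later. Spikes at 250 µm also argue against a big zeroing error.

Do check that your depths account for the distance from tip to recording sites, that you zeroed on pia rather than fluid, and that you're entering perpendicular to the surface.

Next time, coat the probe with DiI and stimulate the matching whisker or limb. The earliest evoked CSD sink marks roughly layer 4, which you can confirm in sections. Meanwhile, keep your measured depths and log the reversal separately. Expect it around layers 4 to 5, versus 2 to 3 in adults.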